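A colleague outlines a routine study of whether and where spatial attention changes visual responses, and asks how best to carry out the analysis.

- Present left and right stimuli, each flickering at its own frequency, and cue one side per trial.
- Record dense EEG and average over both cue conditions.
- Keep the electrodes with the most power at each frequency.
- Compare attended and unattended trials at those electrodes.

A null result from this plan could be written up as "attention has no effect" when the effect simply lies under other electrodes. A positive result would stand for the peak, but would not show where attention acts most.

The third step assumes that the biggest response and the biggest change share a location. Averaging over cues does not remove that assumption. In adult scalp current density, with lower-field patches flickering constantly at 10 Hz on the left and 12 Hz on the right, responses peak contralaterally while attention raises evoked power and inter-trial coherence ipsilaterally. With other settings, the location needs checking.

Please replace the last two steps with these:

1. Make attended-minus-unattended maps of both measures for every participant, one frequency at a time.
2. Test all electrodes with a two-tailed cluster-based permutation test, using 1,000 permutations.
3. Display both conditions beside their difference.
4. Compare the difference at the pooled peak with that at its mirror sites, at the tag and adjacent frequency bins.

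If the mirror difference is reliably larger, restricted to the tag and present in coherence too, report that peak selection underestimates the effect.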